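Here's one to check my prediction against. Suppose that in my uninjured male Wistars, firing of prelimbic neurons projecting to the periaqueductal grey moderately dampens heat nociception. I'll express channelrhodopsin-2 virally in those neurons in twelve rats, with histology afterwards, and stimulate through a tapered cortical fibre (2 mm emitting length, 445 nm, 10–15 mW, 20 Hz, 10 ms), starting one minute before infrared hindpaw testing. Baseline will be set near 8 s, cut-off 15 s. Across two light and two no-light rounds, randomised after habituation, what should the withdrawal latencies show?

The first thing I look at is the light dose, since a minute of blue light can warm cortex and alter firing without any opsin. But 10 ms pulses at 20 Hz give a 20% duty cycle, so you're averaging only 2–3 mW, spread along 2 mm of taper. I'd roughly estimate a few tenths of a degree of warming, which is very unlikely to shift paw withdrawal by seconds. Could the rats be distracted by seeing it? The light is emitted inside the brain, and any stray glow has been on for a minute in a habituated animal, so there's no sudden cue when the heat arrives.

That leaves the pathway itself. Channelrhodopsin-2 responds well at 445 nm and can follow 20 Hz, so on your premise, latencies should be longer in both light rounds. As a rough guess, a moderate effect would mean 10–11 s against about 8 s without light, with most trials below the 15 s cut-off. Individual rats will vary, but twelve within-animal comparisons should show that increase.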